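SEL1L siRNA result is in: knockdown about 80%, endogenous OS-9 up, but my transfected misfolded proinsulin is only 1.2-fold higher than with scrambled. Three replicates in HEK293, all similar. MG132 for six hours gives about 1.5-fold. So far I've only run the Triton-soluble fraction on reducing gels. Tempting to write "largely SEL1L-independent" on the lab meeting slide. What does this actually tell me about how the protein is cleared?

It only shows that the soluble pool changes little, so I'd write "soluble proinsulin modestly increased; clearance route unresolved." I'd consider these explanations, in order:

- Stabilized proinsulin may aggregate and leave your fraction. Run the Triton pellet in SDS/urea with DTT, and add nonreducing gels for disulfide-linked complexes.
- Overexpression may saturate ERAD, or turnover may be slow, both consistent with the modest MG132 effect. Try fivefold less proinsulin plasmid, holding total DNA constant, and a chase. If it's CMV-driven, you may need a weaker promoter, since dilution can leave individual cells overloaded.
- Residual SEL1L may suffice, although the OS-9 rise suggests some impairment. A SEL1L or HRD1 knockout would settle that.
- Some may leave through lysosomes or secretion. Try 100 nM bafilomycin for six hours and blot the medium.

Start with the pellet, since accumulation there could reverse your conclusion.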